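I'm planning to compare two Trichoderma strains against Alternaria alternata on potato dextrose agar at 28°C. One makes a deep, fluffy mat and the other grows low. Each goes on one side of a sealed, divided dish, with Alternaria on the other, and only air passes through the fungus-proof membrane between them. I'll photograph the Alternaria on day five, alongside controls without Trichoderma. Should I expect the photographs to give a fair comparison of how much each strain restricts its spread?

Yes, you should. Photographs can mislead when Trichoderma grows onto or into another colony and you want to know how heavily it has colonized. A strain with thicker aerial growth can then put more of itself into the same visible area, and a view from above also misses buried growth. That is when you would add Trichoderma-specific qPCR on the whole pathogen colony.

In your dishes, only air crosses the membrane. This is a volatile assay, so there is no Trichoderma on or inside the Alternaria for the camera to miss. The depth of the fluffy mat does not affect your ability to measure spread on the other side.

Photograph replicate dishes with a scale, keeping the inoculum size and timing the same, and trace each Alternaria colony. Calculate percent inhibition as 100 × (mean control area − treated area) / mean control area. If the volatiles restrict spread, you will see smaller colonies than in the controls. Go ahead and compare the strains on those values.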